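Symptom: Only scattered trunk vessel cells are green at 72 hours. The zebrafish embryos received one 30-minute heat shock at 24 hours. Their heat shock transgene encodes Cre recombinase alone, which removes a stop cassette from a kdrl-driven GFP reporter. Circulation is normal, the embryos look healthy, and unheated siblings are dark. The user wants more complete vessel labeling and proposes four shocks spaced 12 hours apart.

A hasty count of green cells would underestimate the vasculature, because cells that have not recombined stay dark. Incomplete excision is the likely cause, and extra shocks are a reasonable remedy.

Repetition can backfire when heat drives a normally short-lived specification factor. With Etv2, four shocks abolish the ectopic kdrl:GFP that a single shock produces. Here the induced protein is Cre, which specifies no cell fate. Excision is permanent, so each shock gives the remaining cells another chance while labeled cells keep their label.

Go ahead as follows.

1. Heat the embryos for 30 minutes at the line's usual temperature at 24, 36, 48 and 60 hours.
2. Keep unheated carriers to reveal leaky recombination, and heated siblings without Cre to reveal heat damage.
3. Count labeled vessels over the same somites at 72 hours. Look again the next day, since GFP takes time to accumulate after late excision.

If labeling stays sparse, verify the bath temperature and try another Cre carrier, whose transgene may express more strongly.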